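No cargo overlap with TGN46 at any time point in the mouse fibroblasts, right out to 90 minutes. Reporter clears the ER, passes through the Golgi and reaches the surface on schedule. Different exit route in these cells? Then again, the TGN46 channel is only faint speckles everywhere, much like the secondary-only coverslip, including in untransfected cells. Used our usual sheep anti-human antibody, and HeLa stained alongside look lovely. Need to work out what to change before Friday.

It's almost certainly the antibody. Sheep anti-human TGN46 generally doesn't recognise the mouse orthologue, TGN38, which fits your background-level staining and lovely HeLa. Nothing here suggests a different route.

1. Borrow or order an anti-TGN38 validated for mouse immunofluorescence today. Mouse-reactive syntaxin 6 or golgin-97 antibodies are good alternatives.
2. Test it on untransfected fibroblasts, looking for a perinuclear ribbon beside GM130.
3. Stain spare coverslips, or repeat with 10-minute intervals around Golgi transit. Partial cargo overlap is normal.

If no antibody can arrive by Friday, co-transfect a fluorescently tagged TGN marker and image low expressers.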